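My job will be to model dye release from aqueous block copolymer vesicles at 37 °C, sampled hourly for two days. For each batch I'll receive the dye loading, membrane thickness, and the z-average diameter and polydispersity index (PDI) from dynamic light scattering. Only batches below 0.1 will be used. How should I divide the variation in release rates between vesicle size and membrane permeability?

Whatever size fails to explain, I'll be assigning to permeability, yet my only measure of size variation is a subtle feature of one collective signal. When bright objects dominate a signal, the spread extracted from it needn't describe the population.

PDI comes from slight curvature in an intensity-weighted decay, which is probably why it makes such an unreliable width. For narrow vesicles, √PDI can be about twice the spread found by small-angle X-ray scattering (SAXS), so I could explain away real differences between membranes. For a batch containing small spheres it can fall slightly short. Halving every value therefore won't rescue the model.

The 0.1 cutoff doesn't guarantee narrow batches, and √PDI stays out of my equations. I'll request transmission electron microscopy on each batch, since even a good SAXS fit can miss spheres. I'll also need SAXS at about 1% w/w, reaching below q ≈ π/R for mid-membrane radius R. After fitting separate Gaussian distributions for radius and thickness, with smearing included, I'll feed that radius distribution into the release model.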